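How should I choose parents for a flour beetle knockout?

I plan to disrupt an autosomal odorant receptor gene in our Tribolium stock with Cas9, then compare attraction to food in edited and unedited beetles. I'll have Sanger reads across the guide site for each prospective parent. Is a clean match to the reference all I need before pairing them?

A clean read can come from just one chromosome. One nominally wild-type cricket colony carries a null deletion in period. Its homozygotes look like failed PCRs, and carriers should sequence as wild type. Check for something similar in your beetles, since an edit opposite a deletion would look homozygous and null controls would shrink your effect.

Sequencing suffices if an uninjected beetle shows two alleles at the target, or if an unedited beetle or both its parents have verified sequence and copy number across the gene.

For the rest, run replicate qPCR on the target exon and a single-copy autosomal reference. Divide each target-to-reference ratio by that of an uninjected beetle with two alleles in that exon. Validate the assay on your own bench, as its accuracy for this purpose isn't established. Repeat ambiguous values, and retest those near 0.5 or zero at a neighboring exon to exclude primer mismatch.

If a deletion is confirmed, start by setting those beetles aside. Choose founders, outcross mates and controls with two intact copies.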